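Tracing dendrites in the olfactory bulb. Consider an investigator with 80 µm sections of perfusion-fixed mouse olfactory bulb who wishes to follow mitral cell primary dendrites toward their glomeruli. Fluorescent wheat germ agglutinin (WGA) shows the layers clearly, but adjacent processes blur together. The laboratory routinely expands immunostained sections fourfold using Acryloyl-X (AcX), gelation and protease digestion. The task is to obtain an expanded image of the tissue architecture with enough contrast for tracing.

Transfer the WGA pattern to acrylamide-modified streptavidin before casting the gel. This protein copolymerizes, so the pattern survives even if the lectin is lost. AcX alone retains WGA poorly, apparently because the lectin has few lysines for it to react with. Volume-averaged intensity after expansion equals the starting intensity times R/E³, where R is fractional retention and E is linear expansion. Simply dividing by 64 overestimates brightness by 1/R, and the roughly 50% retention of antibodies cannot stand in for R.

The following amounts are unvalidated starting points.

1. Permeabilize mildly, stain with biotinylated WGA at 5–20 µg/mL overnight or longer, and wash thoroughly.
2. Incubate overnight with acrylamide-modified streptavidin at 10–20 µg/mL, then wash. Exclude free biotin, which would occupy the readout sites.
3. Anchor tissue proteins and any antibodies with AcX, then gel and digest.
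4. Wash out the protease and apply about 1 µM biotin-coupled fluorophore overnight. Dye added now escapes polymerization damage.
5. Wash and expand.

Evidence for WGA loss is qualitative and outcomes vary among laboratories, so begin with a pilot. Include a section lacking WGA to reveal endogenous biotin and nonspecific binding, and another stained with directly labeled WGA. For the latter, estimate R by dividing integrated, background-subtracted signal after expansion by that before expansion, using the same anatomical volume and matched settings. Set exposures on the expanded pilot.

Next, examine signal against depth, since labeling may reach only a few tens of micrometers from each face. A dim center calls for thinner sections or longer incubations. If the whole gel is dim, test whether shorter digestion preserves more biotin binding.

Expect somewhat sparser labeling than in unexpanded tissue. Major dendrites are a realistic target in mouse brain at this expansion, whereas the finest axons are not. Other lysine-poor probes may suffer similar losses, but each needs testing.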